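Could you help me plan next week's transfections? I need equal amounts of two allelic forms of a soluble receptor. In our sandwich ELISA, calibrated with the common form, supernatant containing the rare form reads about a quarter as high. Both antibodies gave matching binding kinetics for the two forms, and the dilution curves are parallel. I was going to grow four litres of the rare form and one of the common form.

Give the rare form its own standard before growing extra cells. Purify a little of both forms from your existing supernatants, quantify them by A280, and run them side by side in blank culture medium. Read each supernatant from its matching curve, and set the volumes from those titres.

The assay alone could create a fourfold gap, perhaps because capture changes how the second epitope is presented. Kinetics for single antibodies never test that, and a proportional error keeps curves parallel. If you cannot purify in time, compare the supernatants by stained-gel densitometry.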